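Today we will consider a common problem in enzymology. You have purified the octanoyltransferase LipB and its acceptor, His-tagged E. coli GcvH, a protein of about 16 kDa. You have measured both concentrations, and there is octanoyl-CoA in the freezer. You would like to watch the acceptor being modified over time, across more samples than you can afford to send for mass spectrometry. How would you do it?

Run ordinary 12% SDS-PAGE, and look for the product below the starting protein. You may have dismissed that idea because an octanoyl group weighs 126 Da, less than 1% of GcvH. But small acidic proteins bind SDS poorly, and mass is a bad guide to how they move. Octanoylated GcvH runs visibly faster. Detergent binding, charge or conformation could be responsible, but the cause is unproven. A 12% native gel gives a less distinct pair, although a denser one might work.

Here is the procedure. Combine 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA at 30 °C in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl. Each enzyme turns over only about once in five minutes, so sample frequently for half an hour and take an endpoint at two hours. Put every aliquot straight into SDS loading buffer, to 1× final, and keep it at −20 °C.

Before running the series, mix apo protein with some endpoint sample, and adjust the load and run time until you see two clean bands. Then run your samples beside apo and no-enzyme controls. Those lanes identify the bands more reliably than the ladder does.

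In each lane, ignore LipB and divide the intensity of the lower GcvH band by the sum of both GcvH bands. That is your fraction modified. Because the shift is established only qualitatively, calibrate it with known mixtures.

Finally, confirm the product by intact mass, and quench a few separate aliquots in 0.1% trifluoroacetic acid for C18 HPLC. Use an acetonitrile gradient and integrate at 220 nm, where the earlier peak of the pair is apo protein. If you want kinetic constants, take them from the HPLC.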